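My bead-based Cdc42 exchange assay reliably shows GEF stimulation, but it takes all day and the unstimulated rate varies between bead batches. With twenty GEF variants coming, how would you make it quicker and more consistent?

I would move to a mant-GDP fluorescence assay in a plate reader. It eliminates the beads and gives full curves for all twenty variants in an hour or two.

Load one large batch of Cdc42 with a tenfold to twentyfold excess of mant-GDP in buffer with 5 mM EDTA for 30 minutes at room temperature. Add MgCl2 to 15 mM, desalt, and freeze single-use aliquots.

In black nonbinding plates, use 0.5 to 1 µM loaded Cdc42 in 20 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2 and 1 mM DTT at 25 °C. Start with GEF plus 100 µM GTP, then follow the fluorescence decrease every 15 to 30 seconds for 30 minutes (excitation 360 nm, emission 440 nm).

Titrate wild type first, from 10 nM to 1 µM, then test the variants at three concentrations in the linear range. Fit exponentials and compare slopes of rate against GEF concentration. Include wild type, no GEF and an excess EDTA endpoint on every plate. Match the storage buffer across wells, since free magnesium strongly affects basal exchange.

BODIPY-FL-GDP is a good alternative if your reader lacks UV excitation. Either way, check wild type and one weak variant against your bead assay to connect the datasets.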